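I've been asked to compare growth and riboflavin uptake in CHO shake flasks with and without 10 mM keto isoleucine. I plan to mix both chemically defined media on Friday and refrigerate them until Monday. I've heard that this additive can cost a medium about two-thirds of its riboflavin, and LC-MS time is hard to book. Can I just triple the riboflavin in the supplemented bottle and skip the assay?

No, I need the measurement. In one defined CHO medium, this dose does cut the riboflavin signal by about two-thirds, cold and without cells, most likely through faster chemical breakdown. But that figure is too rough to dose from, and tripling could leave me high or low. Any shortfall I missed would then be counted as uptake. On Monday I'll assay both finished media by standard addition, top up only if they differ, and remeasure after any addition. Each flask's uptake will start from its own medium's measured value.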